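How can a working detector give something the wrong name? On blots of HIV envelope protein, antibodies against the gp41 subunit can stain it well when free, yet miss the precursor that includes it. Why is unknown. The probable precursor is then read as another version of the second subunit, gp120.

The general point is that success with one form doesn't establish that other forms will be seen. Apply this to the following problem.

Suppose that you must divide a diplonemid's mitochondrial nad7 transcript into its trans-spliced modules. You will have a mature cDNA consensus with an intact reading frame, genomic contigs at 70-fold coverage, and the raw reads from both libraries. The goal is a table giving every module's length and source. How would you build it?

Any ordinary alignment would depend on RNA and DNA looking alike. The cases correspond in pattern, though not in mechanism.

| Part | Blot | Annotation |
|---|---|---|
| Detector | Antibodies | Aligner |
| Form seen | Free subunit | Unedited module body |
| Form missed | Precursor | Edited module end |
| False identity | Variant of gp120 | Extra mini-module |

Diplonemid module ends often carry dense A-to-I and C-to-U editing, so expect plain alignment to give modules that are too short and too numerous. Because these changes are known, you can adapt the detector itself, whereas the blot needs another reagent.

Locate the module bodies, then test both neighbours of each gap before proposing anything new. Extract their genomic flanks in transcript orientation, taking somewhat more than the gap length. Recode G as A and T as C in both sequences, and extend without gaps. Restore the letters. If all differences are genomic A to cDNA G or genomic C to cDNA T, enter a longer module with an editing cluster.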